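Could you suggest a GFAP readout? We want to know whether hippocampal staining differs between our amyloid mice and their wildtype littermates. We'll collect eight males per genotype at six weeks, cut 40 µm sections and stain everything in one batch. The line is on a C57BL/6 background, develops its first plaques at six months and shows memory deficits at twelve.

Variation between staining runs is the usual worry, but your single batch removes it. A subtler question is whether one summary would merge signals that change in opposite directions and erase each other. In chromatin RNA, for instance, discarded introns can probably offset the gradient that would reveal faster splicing.

In older amyloid mice, clusters around plaques can coexist with GFAP loss elsewhere, pulling overall coverage below wildtype. Reports conflict, so at those ages you would check both total and size-filtered cluster coverage by subregion.

Your animals, though, will be months short of having plaques for astrocytes to surround. Go ahead with whole-hippocampus percent coverage. Threshold seven or eight matched sections identically, pool their areas within each mouse, and compare genotypes, accounting for litter.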